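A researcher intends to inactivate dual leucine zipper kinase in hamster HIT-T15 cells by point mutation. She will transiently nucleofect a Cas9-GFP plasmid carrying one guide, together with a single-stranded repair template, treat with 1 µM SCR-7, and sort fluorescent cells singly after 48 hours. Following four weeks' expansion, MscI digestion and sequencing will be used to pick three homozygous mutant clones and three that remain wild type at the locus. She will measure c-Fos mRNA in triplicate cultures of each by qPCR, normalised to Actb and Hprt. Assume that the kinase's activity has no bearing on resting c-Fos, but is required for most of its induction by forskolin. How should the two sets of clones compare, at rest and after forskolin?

The two sets should have similar c-Fos mRNA levels at rest. After forskolin, the wild-type clones should show a strong rise, while the homozygous mutants should show a much smaller one.

Resting expression does not depend on the kinase, so inactivating it leaves the baseline alone. Forskolin will still raise cAMP in the mutants, but with no active copy of the kinase they retain only the minor part of the induction that proceeds without it.

Could Cas9 cutting elsewhere in the genome change this pattern? An unintended mutation would have to affect one of the relatively few genes that govern c-Fos, usually on both alleles, and recur in the mutant clones while sparing the controls, or the reverse. That is unlikely here. Both sets went through the same transient exposure to Cas9 and guide, the same SCR-7 treatment and the same sorting and expansion. Successfully edited cells may have had somewhat more Cas9 activity, but each clone arose independently, so a stray mutation would most probably appear as one odd clone out of three.

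She should average the triplicate cultures within each clone and compare the three clones of each genotype. Some clone-to-clone scatter is normal, but the loss of most of the induction should stand out against it, giving overlapping baselines and a clearly blunted forskolin response in the mutants.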